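A Western blot is meant to pick out one protein among thousands, and a second antibody is meant to confirm the choice. But antibodies raised against overlapping stretches can light up the same wrong band, probably through a common cross-reaction. Buying them from different companies gives you no protection.

Now think of counting dairy herds that get antimicrobials in feed. Mill invoices and interviews can tally perfectly, yet veterinarians' direct sales never pass through the mill, and farmers leave them out too. In each case, a single flaw is enough to defeat both witnesses.

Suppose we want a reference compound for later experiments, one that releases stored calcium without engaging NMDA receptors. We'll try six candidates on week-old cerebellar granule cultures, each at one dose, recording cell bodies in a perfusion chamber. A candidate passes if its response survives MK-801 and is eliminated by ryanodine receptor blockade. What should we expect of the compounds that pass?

Our two criteria rest on one measurement, so whatever slips past the first can slip past the second. Changing blockers is like changing antibody suppliers, and calcium arriving outside the cell body is like the veterinarian's sale. Expect compounds whose somatic responses depend on stores, but don't count on their selectivity. In these neurons, a compound can meet both criteria while driving substantial NMDA receptor influx, probably in the neurites. We would then blame stores for its every later effect.

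The dairy case is the closer guide to the remedy, because we have missed a delivery and need another set of records. Image neurites and the whole cellular field as well as somata, over several doses. Then give each passing candidate with ⁴⁵Ca for ten minutes, wash in ice-cold calcium-free buffer containing 2 mM EGTA, lyse and count. After subtracting vehicle and blocker-only controls, reject any candidate whose evoked uptake falls with 0.5 µM MK-801.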